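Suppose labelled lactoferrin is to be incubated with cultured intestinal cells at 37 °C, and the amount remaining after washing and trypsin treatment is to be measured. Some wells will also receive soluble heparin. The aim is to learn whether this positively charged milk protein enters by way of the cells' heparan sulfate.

Start from what heparin does. In warm CHO cultures, small amounts of long chains multiply one cationic protein's recovery as much as fivefold, while large amounts suppress it. Another cationic peptide is suppressed even by small amounts. Therefore neither one dose nor a mixing ratio establishes lactoferrin's response.

It follows that you need a series: zero, then 25, 8, 3 and 1 proteins per chain, continuing until uptake falls. Because the boosted protein itself needs heparan sulfate, failure to block cannot prove independence. Decide lactoferrin's dependence from heparinase-treated versus untreated cells, with heparin omitted.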